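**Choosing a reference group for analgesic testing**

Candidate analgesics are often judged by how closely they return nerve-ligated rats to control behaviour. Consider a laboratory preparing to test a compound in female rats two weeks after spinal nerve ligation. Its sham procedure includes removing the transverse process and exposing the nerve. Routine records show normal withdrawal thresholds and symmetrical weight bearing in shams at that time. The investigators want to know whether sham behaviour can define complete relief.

A threshold locates the force at which a response begins, but says little about its intensity at higher forces. Shams with normal thresholds and stance may still be hyperalgesic in the operated-side paw at two weeks. A drug that restores sham behaviour could therefore leave some hypersensitivity untreated. Recovery is better judged from the whole stimulus-response curve, with age-matched naive rats as the reference.

Test both hind paws of all groups before surgery and at the endpoint, before dosing. Apply ascending plantar filaments from about 0.008 to 100 g, five times each and at least five seconds apart. Continue beyond withdrawal, noting any passive lifting. Assign 0 to no response, 1 to slight contraction without movement, 2 to withdrawal, 3 to moving the body away, and 4 to paw licking or biting. Average each filament's scores. Threshold is the linearly interpolated force giving 1.2, and a fall indicates allodynia.

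For each paw and session, calculate the area A under max(mean score − 1.2, 0) against force, between the preoperative threshold and the strongest filament. Holding these limits and the force scale constant excludes previously innocuous forces. Then calculate:

Hyperalgesia = max(endpoint A − preoperative A, 0)

Examine signed changes as well, because flooring makes even naive means positive. Compare operated-side values by Kruskal-Wallis and Dunn's tests, reporting threshold and dynamic weight bearing separately. Expect high ligated scores and no excess in opposite paws.

Accept recovery only when the sham-naive confidence interval excludes a meaningful excess, judged against naive test-retest variation. Otherwise, treat shams as surgical controls or consider testing at four weeks. Include naive animals in any tissue collection.

Support for this effect is limited, comes from young males and is inconsistent across laboratories, so verify it locally. Small groups may miss it, scars compromise blinding, and spontaneous and wound-site pain go unmeasured.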